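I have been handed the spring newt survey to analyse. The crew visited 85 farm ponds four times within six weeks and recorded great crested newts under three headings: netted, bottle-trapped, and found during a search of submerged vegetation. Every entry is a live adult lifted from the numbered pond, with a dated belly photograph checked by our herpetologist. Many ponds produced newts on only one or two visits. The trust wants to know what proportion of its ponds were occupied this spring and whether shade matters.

The usual approach is to merge the headings into one detection per visit and fit a standard occupancy model, whose weakness is that it believes every positive. One mistaken record makes an empty site occupied. That matters when old droppings can pass for fresh, or when a call from beyond the boundary can be placed inside. With such data I would grade each observation as ambiguous or unambiguous and estimate true and false detection rates for each sign.

Here, though, every entry is a live adult taken from a known pond and identified from a checked photograph. Species, place and date are all settled. There is no ambiguous class for a false detection rate to describe, so the standard model is right. Missed newts are what I need to allow for.

1. I will build an 85 by 4 table, entering 1 if any technique produced a newt, 0 if none did, and a missing value for any abandoned visit.

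2. Each pond gets a state z ~ Bernoulli(ψ), with logit(ψ) = a + b·shade.

3. Each visit gets y ~ Bernoulli(z·p). I will let logit(p) depend on date, and on effort if that varied.

4. I will fit by MCMC, check convergence, and compare detection histories simulated from the fit with the real ones.

5. I will report the proportion occupied and the shade coefficient with their intervals. I will also give the chance of finding newts at least once in an occupied pond, which is 1 − (1 − p)^4 if p is constant.

The model assumes that ponds did not change status between visits. Six weeks within one breeding season makes that reasonable, although I will check that the first round did not precede the adults' arrival. Then I can merge the columns and get on with it.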